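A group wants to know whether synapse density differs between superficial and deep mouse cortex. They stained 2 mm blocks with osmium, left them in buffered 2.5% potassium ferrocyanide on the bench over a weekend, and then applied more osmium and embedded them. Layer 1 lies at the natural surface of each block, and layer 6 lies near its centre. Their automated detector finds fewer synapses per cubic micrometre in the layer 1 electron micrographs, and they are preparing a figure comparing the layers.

**1. Do the counts establish a biological difference?**

They do not, because cortical layer coincides with depth in the block. Ferrocyanide can leach osmium from the outside first, and very long exposure at room temperature can disintegrate tissue. The detector may be missing faint superficial synapses. A washed-out border, pale halos around vessels or a crumbling surface would support that explanation.

**2. Would restaining fresh blocks with a 90-minute bath settle it?**

That could leave the core weakly contrasted and bias the counts the other way. There is no agreed safe maximum either, although 17–22 hours at room temperature, with further osmium afterwards, can stain 2 mm brain blocks evenly.

**3. What must happen before the layers are compared?**

The group should prepare new blocks using every step of a protocol validated for this size. Failing that, they should verify full osmium penetration, try baths of 1.5, 6, 12, 18 and 24 hours, and hold later processing constant. They should select the shortest bath giving clear membranes at both edge and core under the electron microscope, and then count again.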